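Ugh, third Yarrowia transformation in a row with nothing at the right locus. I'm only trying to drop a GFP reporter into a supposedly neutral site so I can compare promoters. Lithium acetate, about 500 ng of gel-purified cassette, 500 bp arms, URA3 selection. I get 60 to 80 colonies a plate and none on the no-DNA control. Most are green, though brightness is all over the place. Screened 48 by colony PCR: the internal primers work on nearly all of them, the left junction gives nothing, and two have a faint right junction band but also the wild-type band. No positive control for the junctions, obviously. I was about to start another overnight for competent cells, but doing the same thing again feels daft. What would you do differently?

I'd cut the locus with Cas9. Your transformation works, but Yarrowia favours nonhomologous end joining, so the cassette is landing randomly, hence the variable brightness.

1. Cotransform about 500 ng of a replicating Cas9/guide plasmid with 1 µg of donor. Try two guides whose targets are absent from the donor. Use a second marker, such as LEU2 or nourseothricin resistance, and allow two days of selective liquid outgrowth before plating.
2. Borrow or make a ku70 deletion strain, especially if you have many promoters to compare. Expect far fewer colonies but a much higher proportion correct, even without Cas9. Extending the arms to 1 kb also helps.
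3. If neither is available, start that overnight, but treat the growing cells with 50 mM hydroxyurea for two hours before transformation. This enriches for S phase and favours recombination, though the gain varies.

First, restreak the two faint positives and retest single colonies using purified DNA. They may be artefacts, but could be mixed colonies. Accept only clones with both junctions and no wild-type band.

You can also check your junction primers by pairing each outside primer with an opposing primer within the homology arm, using wild-type DNA.

For the promoter comparison, keep three independent clones per construct, and check any unusually bright ones for extra copies by qPCR.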